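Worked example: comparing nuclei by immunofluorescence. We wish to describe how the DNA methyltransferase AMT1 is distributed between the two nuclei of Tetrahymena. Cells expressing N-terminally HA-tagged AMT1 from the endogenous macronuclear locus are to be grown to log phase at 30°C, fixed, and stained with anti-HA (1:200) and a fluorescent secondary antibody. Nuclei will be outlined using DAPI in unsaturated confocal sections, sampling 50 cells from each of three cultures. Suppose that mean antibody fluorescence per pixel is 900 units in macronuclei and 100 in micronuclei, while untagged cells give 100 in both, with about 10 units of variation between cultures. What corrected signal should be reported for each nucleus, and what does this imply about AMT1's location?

Let's follow an AMT1 molecule from the growing culture to the slide. It is made from its own locus and carries a small tag, so we have little reason to expect overexpression to send it somewhere unusual. Its cell then spends a few minutes being collected and washed before fixation. Could that change what we see? Tetrahymena does respond to starvation and crowding, but a brief harvest would have to empty one nucleus of AMT1 almost completely to create this pattern. With prompt fixation, that is unlikely.

Once fixed, our molecule waits for an antibody. If it sits in the compact micronucleus, could it be hidden? Dense chromatin can reduce access, and untagged cells don't test for that. However, masking would have to suppress nearly all the signal to turn comparable concentrations into this result. Micronuclear proteins are routinely stained in permeabilised cells, so modest attenuation is much more plausible than complete concealment. The pattern also fits the biology, since 6mA is found in the transcriptionally active macronucleus and is essentially absent from the silent micronucleus.

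Now we subtract the matching untagged background. For the macronucleus we get 900 minus 100, or 800 units, and for the micronucleus we get 100 minus 100, or zero. If each mean varies by about 10 units independently, each difference carries roughly 14 units of variation. Because these are means per pixel, the macronucleus gains no advantage simply from being larger.

We report about 800 units in the macronucleus and about zero, indistinguishable from background, in the micronucleus. AMT1 is therefore macronuclear in log-phase vegetative cells, with none detectable in the micronucleus. We shouldn't quote a ninefold enrichment, which includes background, or divide by the corrected zero. A micronuclear signal below roughly 30 units, a few percent of the macronuclear value, could go unnoticed.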